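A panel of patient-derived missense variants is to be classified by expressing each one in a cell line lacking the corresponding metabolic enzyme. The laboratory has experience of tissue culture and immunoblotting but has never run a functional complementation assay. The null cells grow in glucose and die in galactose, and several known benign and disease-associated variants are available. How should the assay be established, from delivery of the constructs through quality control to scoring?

Use stable expression and score growth in galactose, validating with the known variants first.

1. Deliver sequence-verified cDNAs by lentivirus with a moderate promoter, at a multiplicity of about 0.3. A single-copy landing pad is better for large panels.
2. Select in glucose, including wild-type and empty-vector controls.
3. Wash and seed into glucose or glucose-free medium containing 10 mM galactose, both with dialysed serum. Count cells after three to five days, since metabolic readouts can mislead.
4. Immunoblot every line, remembering that low protein may reflect genuine instability.
5. Scale galactose-to-glucose growth ratios from empty vector (0%) to wild type (100%) across three independent transductions.
6. Set thresholds from the known variants, ideally at least eleven, leaving intermediate scores unclassified.

If pathogenic controls rescue, reduce expression. Normal cDNA rescue cannot exclude a splicing defect.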